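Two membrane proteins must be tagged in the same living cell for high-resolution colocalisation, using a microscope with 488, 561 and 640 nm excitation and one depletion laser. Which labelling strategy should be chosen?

If both proteins label densely, use HaloTag on one and SNAP-tag on the other, with one orange and one far-red dye, assuming the depletion laser is the usual 775 nm. The tags react independently, and sharing one depletion beam keeps the two images aligned.

1. Put Halo on the dimmer protein and label it with SiR or JF646 ligand at about 200 nM, excited at 640 nm. These dyes are bright on Halo and give little background.
2. Label SNAP with a cell-permeant orange STED dye, such as Abberior LIVE 590, at about 1 µM, excited at 561 nm.
3. Incubate with both for 30 to 60 minutes at 37 °C, then wash for 30 minutes in fresh medium.
4. Scan line-sequentially with 20 to 30 nm pixels and the lowest useful depletion power, so that movement doesn't separate the signals.

Keep expression near endogenous levels, and run single-label controls for bleed-through. One protein carrying both tags makes a good positive control. The 488 nm line remains free for a confocal GFP marker.

A scarce protein may give STED dots too sparse to correlate. In that case, give Halo and STED to the abundant one and test whether the scarce one gives a steadier profile as confocal GFP, accepting a comparison at about 250 nm.

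If both tags face outwards, impermeant dyes give cleaner surface labelling. If the depletion laser is 592 or 595 nm, those red dyes won't work, so pair a green dye with a long Stokes shift dye, or separate two green labels by lifetime if the instrument allows.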